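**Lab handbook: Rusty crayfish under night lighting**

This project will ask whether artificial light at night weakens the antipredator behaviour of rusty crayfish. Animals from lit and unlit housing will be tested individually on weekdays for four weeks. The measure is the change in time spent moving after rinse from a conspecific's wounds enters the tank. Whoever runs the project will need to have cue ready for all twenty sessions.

1. **Find out whether frozen rinse works before budgeting twenty donors.** Daily killing rests on the belief that freezing inactivates the cue. Yet northern crayfish rinse still suppresses movement after about a month frozen, even at one donor per 10 L. Outcomes vary among labs, and the method isn't established for rusty crayfish, so fresh cue is our default until steps 5 and 6 are complete.

2. **Collect a standard volume, so that doses are comparable.** Euthanize each donor, then cut across both claw palms and between abdominal segments 1–2, 3–4 and 5–6. Flush each of the ten exposed faces with 10 mL of water and filter the resulting 100 mL.

3. **Combine rinse from three or more donors, with both sexes represented.** This holds the source constant across sessions, though it may or may not make responses less variable.

4. **Put single-day tubes at −20°C straight away.** Keep them for about a month at most and thaw each only once, because longer storage and refreezing are unproven.

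5. **Test a batch at the age and dose you will need.** Dilute it to one donor per 1–10 L and deliver 20 mL per 10 L of tank water within 3.5 hours. Go no weaker, since northern crayfish stop responding at around one donor per 100 L. Give other animals water or fresh rinse at the same dilution, because full-strength rinse could mask lost potency. Score each animal against its own baseline, adding food odour before both periods so that there is activity to suppress.

6. **Choose the supply.** If both rinses fail, re-examine the dose and assay. If only the thawed rinse falls short, retest it stronger or remain with fresh. If it performs like fresh and better than water, run the lighting project from frozen tubes.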